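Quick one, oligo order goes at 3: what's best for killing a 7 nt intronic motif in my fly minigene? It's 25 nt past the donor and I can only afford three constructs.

Order the wild type and two different substitution mutants, both keeping the length unchanged. If you already have the wild type, spend the third construct on a mutant with just one or two changes in the motif's core.

For the first mutant, change all seven bases by transversion. For the second, change the three or four most conserved positions to bases different from both the wild type and the first mutant, keeping GC content close to the original. Any replacement can accidentally create a new element, so two unrelated mutants giving the same shift is good evidence that you've lost the motif. I'd avoid a deletion, because it also changes spacing, and many fly introns are already near the minimum workable length.

At 25 nt you're clear of the donor itself, but check the distance to the acceptor. In a typical short fly intron of 60 to 70 nt, the motif could be near or overlap the branch point. If so, leave the likely branch sequence intact and mutate only the bases outside it.

Before ordering, read across both edges of each replacement for new donor-like or acceptor-like sequences, runs of one base, a recreated motif and your cloning sites. A quick splice site predictor check is worth the five minutes. Look for a second copy of the motif nearby too, since it could mask the effect.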